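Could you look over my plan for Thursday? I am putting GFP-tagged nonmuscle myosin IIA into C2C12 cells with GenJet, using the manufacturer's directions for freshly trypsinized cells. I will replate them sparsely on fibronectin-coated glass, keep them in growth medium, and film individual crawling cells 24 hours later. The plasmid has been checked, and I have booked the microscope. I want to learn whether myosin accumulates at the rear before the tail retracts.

Go ahead with the manufacturer's suspension protocol. It causes trouble when C2C12 cells must subsequently become myotubes, because they fuse poorly and express little. For that purpose, you would transfect an attached layer at about 95% confluence and differentiate it some 3.5 hours afterward.

Your movies use single myoblasts in growth medium, so nothing depends on fusion, and a crowded monolayer would hinder tracking. Transfect and replate as planned. On Friday, choose well-spread cells with moderate fluorescence and follow the rear signal through each retraction.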